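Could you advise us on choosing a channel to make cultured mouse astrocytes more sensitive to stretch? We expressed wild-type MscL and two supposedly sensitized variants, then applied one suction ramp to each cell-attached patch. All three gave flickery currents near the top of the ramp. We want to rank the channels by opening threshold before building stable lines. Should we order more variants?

Each patch was stretched only once. Those flickers look like partial responses, which can hide differences between variants, probably because the cytoskeleton initially resists stretch. Retest with matched pipettes, starting with about ten ramps per patch and allowing recovery between them. Look for full responses, which are larger, quieter and close sharply on release. Classify sweeps blind, average full thresholds within each cell and rank on those. Report partial responses and unconverted patches separately. The evidence is limited and comes from neurons, so confirm your ranking in excised patches.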